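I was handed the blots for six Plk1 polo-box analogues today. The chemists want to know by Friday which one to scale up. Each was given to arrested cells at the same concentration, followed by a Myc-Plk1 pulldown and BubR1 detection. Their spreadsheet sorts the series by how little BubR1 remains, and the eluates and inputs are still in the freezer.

These bands arise when Cdk1 primes BubR1 for docking. Inhibiting Plk1 probably lowers Cdk1 activity, so roughly half could disappear without displacement, even under nocodazole plus okadaic acid. I could pick the wrong analogue.

I'll reblot for self-primed phospho-PBIP1/CENP-U, normalize to bait, and rank by 1 − (treated ratio/vehicle ratio). I also need bait that resists each analogue yet binds phosphopeptide, because losses there expose indirect effects. Experience elsewhere is mixed, so before recommending anything I'll check that resistant bait retains PBIP1 and that its shifted band survives in our inputs.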